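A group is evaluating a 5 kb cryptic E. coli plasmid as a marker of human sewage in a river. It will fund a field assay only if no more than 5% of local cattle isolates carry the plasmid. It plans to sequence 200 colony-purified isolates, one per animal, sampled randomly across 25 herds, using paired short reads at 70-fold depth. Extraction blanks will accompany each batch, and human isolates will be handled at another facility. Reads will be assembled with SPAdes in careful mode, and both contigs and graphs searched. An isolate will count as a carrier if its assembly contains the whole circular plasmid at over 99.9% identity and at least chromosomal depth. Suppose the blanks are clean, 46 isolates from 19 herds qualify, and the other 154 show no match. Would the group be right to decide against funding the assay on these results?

Forty-six carriers among 200 animals is 23%, against a limit that would allow ten. For the decision to be wrong, either about four in five positives must be false or the sample must badly misrepresent local cattle.

Could the plasmid have entered the data without being in those bacteria? Human isolates are handled elsewhere and the blanks are clean, which argues against the obvious sources. Blanks would not necessarily reveal reads misassigned between libraries, and a high-copy plasmid could leak that way. But such leakage usually involves a small fraction of a percent of reads, while each carrier has the plasmid at or above a chromosomal depth of about 70-fold. I cannot plausibly get dozens of those from trace contamination of purified colonies.

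A related plasmid sharing a replication gene could fool a short sequence match. Here, though, the whole circle matches at over 99.9%, or within about five bases, so this is the element the group proposed to detect. Assemblers can also drop or fragment small plasmids with unusual coverage. Searching the graphs reduces that risk, and any carriers hidden among the 154 negatives would only raise the prevalence.

Animals in a herd share strains, so I should not treat these as 200 independent observations. Yet the carriers come from 19 of 25 herds, which excludes a few peculiar farms as the explanation. Even if I count the study as only 25 independent observations, the lower 95% confidence limit is around 11%. Testing one colony per animal also misses carriage in its other strains, so the share of cattle shedding the plasmid is probably higher still.

These data do not tell me how much of the plasmid in the river comes from cattle, but the funding rule does not depend on that. It depends on carriage among cattle isolates, and I am very confident that this exceeds 5%. Further confirmation would cost money with little prospect of changing the answer. The group would be right to decline funding.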